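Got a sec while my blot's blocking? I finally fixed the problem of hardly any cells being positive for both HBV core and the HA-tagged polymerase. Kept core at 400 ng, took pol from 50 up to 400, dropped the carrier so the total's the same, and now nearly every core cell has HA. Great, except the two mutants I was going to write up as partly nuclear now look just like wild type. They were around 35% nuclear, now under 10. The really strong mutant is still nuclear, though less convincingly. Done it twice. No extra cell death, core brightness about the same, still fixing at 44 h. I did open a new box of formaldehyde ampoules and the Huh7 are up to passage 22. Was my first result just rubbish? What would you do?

Your first result probably wasn't rubbish. My best bet is that the extra polymerase is holding core in the cytoplasm. You went from 8:1 core to pol to 1:1, which could mask mild mutants and only weaken the strong one. For localisation, keep pol below about a fifth of the core plasmid mass, so under 80 ng here, though that's only a rough guide. Also, if you originally scored all core cells, that 35% mostly describes cells with little or no pol. The formaldehyde and passage number are much less likely.

1. Reanalyse your existing images, plotting nuclear to cytoplasmic core against HA intensity per cell. If core gets more cytoplasmic as HA rises, that points to pol.
2. Run wild type and all three mutants with 400 ng core and 0, 25, 50, 100 and 400 ng pol, topped up with carrier. Use your current cells and fixative, and score blind.
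3. If 50 ng restores the phenotype, stay at or below it, even with fewer double positives. Brighter HA staining, with tyramide if needed, may reveal ones you were missing.
4. If it doesn't, repeat at 50 ng with an earlier passage, then another formaldehyde lot.

Report the ratio with each result. If the mild mutants are more nuclear than matched wild type both without pol and at low pol, and express comparably on a blot, you can write them up as partly nuclear under those conditions.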